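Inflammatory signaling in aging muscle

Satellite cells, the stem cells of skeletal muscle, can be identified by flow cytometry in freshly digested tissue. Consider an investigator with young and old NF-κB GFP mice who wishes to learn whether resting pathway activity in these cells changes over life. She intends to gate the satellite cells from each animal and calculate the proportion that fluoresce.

That proportion counts only gated cells above a threshold, so it need not follow average activity. In one NF-κB GFP mouse line, it declines with age in blood stem cells although separately measured endogenous indicators increase. Whether muscle behaves similarly is not established. Therefore, record the proportion while sorting total satellite cells at each age, then measure several NF-κB target transcripts, including Il6, in them. Stimulation and replating assays describe a reporter's behavior without proving why a proportion drops. If the age trends oppose each other, base the comparison on the transcripts taken together.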